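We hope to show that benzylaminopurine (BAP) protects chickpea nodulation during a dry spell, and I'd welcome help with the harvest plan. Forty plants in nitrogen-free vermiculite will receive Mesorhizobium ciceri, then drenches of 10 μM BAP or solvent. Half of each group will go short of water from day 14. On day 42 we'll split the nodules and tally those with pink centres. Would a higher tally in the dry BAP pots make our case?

It wouldn't, because BAP causes chickpea to form pseudonodules without any rhizobial infection. As they mature they gain pink centres and peripheral vasculature, much like real nodules. The evidence for those features is purely visual, but the colour turns up consistently, so your tally could rise with no benefit to the symbiosis. The essential change is to score infection in stained sections.

1. Under each watering regime, add uninoculated plants given 10 μM BAP and uninoculated plants given solvent. Together with your inoculated solvent plants, these will reveal whether colour misleads in your cultivar and conditions.

2. At harvest, count every structure on each plant. Halve mature ones from the controls and note their colour. Young pseudonodules aren't pink, so they would give false reassurance.

3. Embed several, including pink ones, in 3% agarose. Take 100 μm sections and stain them in 0.05% toluidine blue at pH 4.4.

4. Look for the large, dark purple cells of infected nodules. Pseudonodule cells are smaller and take up no stain internally. This is a general dye, and a few infected cells could go unnoticed.

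5. If uninoculated plants appear infected, or you can't tell, allow another round of growth. Treat structures with 1% sodium hypochlorite for 5 minutes, rinse, crush and culture on Bergersen's Modified Medium at 28°C for 48 hours. Put the isolates on sterile-grown chickpea, with isolates from true nodules to prove the test works. Colonies alone mean little, since pseudonodules yield bacteria that don't nodulate. If you confirm contamination, fix it and repeat.

6. For plants given both BAP and rhizobia, section a random sample from each and multiply its total count by the fraction infected. Present this as an estimate, since the approach is unvalidated for such mixtures.

Keep the colour tally only if pink proves exclusive to infected nodules. If pink structures lack infected cells, rest your drought claim on the section-based estimates.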